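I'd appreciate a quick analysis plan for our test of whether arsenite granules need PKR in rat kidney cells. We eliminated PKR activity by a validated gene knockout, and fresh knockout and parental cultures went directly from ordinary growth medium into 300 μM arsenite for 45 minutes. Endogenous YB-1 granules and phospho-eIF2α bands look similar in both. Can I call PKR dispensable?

Doubting this result because PKR inhibitors can mislead would be a mistake. That concern arises with pretreatments such as an hour of 5 μM C16, which, like actinomycin D, moves HuR and TIA-1 into the cytoplasm and can suppress granules despite continued eIF2α phosphorylation. You removed PKR genetically, with no preceding drug or stress, so the ordinary comparison applies.

Quantify granules per cell, normalize phosphorylated to total eIF2α, and compare independent cultures. If they agree, report PKR as dispensable under these conditions, consistent with arsenite acting mainly through HRI.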